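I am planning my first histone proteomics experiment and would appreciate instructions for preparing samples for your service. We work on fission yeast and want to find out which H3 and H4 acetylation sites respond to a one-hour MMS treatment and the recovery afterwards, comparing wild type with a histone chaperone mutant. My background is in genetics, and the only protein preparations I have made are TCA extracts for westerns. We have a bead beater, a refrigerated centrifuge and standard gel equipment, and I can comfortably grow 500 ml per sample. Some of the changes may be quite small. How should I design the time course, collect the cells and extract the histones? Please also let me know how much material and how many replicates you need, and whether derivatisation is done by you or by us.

I would collect untreated cells, cells after one hour of 0.03% MMS, and recovery samples at one and two hours. Four biological replicates of both strains gives 32 samples. For small changes, drop a recovery point before dropping a replicate.

1. Grow 500 ml per sample in YES to about OD600 0.5, processing both strains together.
2. For recovery, inactivate MMS with 5% sodium thiosulfate, wash and resuspend in warm medium. Save cells for flow cytometry, because acetylation, especially H3K56ac, follows S phase.
3. Pellet cold, wash and snap freeze.
4. Bead beat in cold nuclear isolation buffer with protease inhibitors, 10 mM sodium butyrate and 10 mM nicotinamide. Pellet and wash the chromatin.
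5. Extract in 0.2 M sulfuric acid for two hours at 4°C. Spin, precipitate the supernatant with 25% TCA, wash twice with cold acetone and air dry.
6. Check a portion on a 15% Coomassie gel for histone bands around 11–17 kDa.

Aim for 10–20 µg of histones per sample, and send the dried pellets with the gel image. Leave derivatisation to us, as it is best done in one batch, and confirm the amount when booking.

Try one wild-type treated and untreated pair first. Yeast acid extracts are often dirty, and if yours are, excised H3 and H4 bands are a good alternative.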